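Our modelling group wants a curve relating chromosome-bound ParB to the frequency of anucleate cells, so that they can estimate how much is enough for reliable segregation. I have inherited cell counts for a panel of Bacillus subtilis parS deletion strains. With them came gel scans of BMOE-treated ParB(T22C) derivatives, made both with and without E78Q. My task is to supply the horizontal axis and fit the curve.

Any threshold I fit will depend on what that axis really measures, and these scans measure gate conformation. With hydrolysis intact, T22C barely cross-links even when every site is present, apparently because much of the ParB in partition complexes is open. Using those values, I might conclude that segregation needs almost no bound ParB.

The E78Q scans will be easier to quantify, but that protein closes largely without parS. They would suggest that segregation fails while plenty remains loaded. Nor can I average or rescale the two sets, since I have no calibration linking either to association.

The fit must wait for direct measurements in the hydrolysis-proficient strains used for the counts. I will start with anti-ParB ChIP-qPCR, taking recovery over input at each site, its flanks and a distant locus, against a strain without parS. Spike-in ChIP-seq, background-subtracted and summed over complete enriched regions, will then supply one value per strain. After checking the ranking against the fraction of fluorescent ParB in foci, I will express any threshold as occupancy relative to wild type.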